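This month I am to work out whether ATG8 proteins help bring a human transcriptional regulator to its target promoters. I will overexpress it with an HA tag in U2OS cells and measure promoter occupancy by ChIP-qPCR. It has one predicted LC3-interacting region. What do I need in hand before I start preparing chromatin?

The obvious start is to swap the two core residues for alanine and look for a weaker LC3B band. But if occupancy then stayed normal, I could not conclude that ATG8 binding is unnecessary. That same change in overexpressed LMX1B weakens LC3B binding while four of six paralogs still bind, and transcription carries on, much as usual. LMX1B has an odd motif, so I take it as a reason to test mine.

I need two constructs. With the aromatic residue as 0, one gets alanines at 0 and +3, and the other loses −1 through +8. Above all, I need both compared with wild type on GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAP-L1 and GABARAP-L2. I will include GFP alone, blot p62 and 5% inputs, correct for input and bait recovery, and repeat.

A deletion might lower occupancy by harming the protein, so I will check its level, nuclear entry and DNA binding in vitro. Only a mutant strongly impaired with every paralog that wild type binds goes into ChIP. The alanine version wins a tie, and if both fail I will hunt for another site.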